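Whatever lies behind a barrier can seem absent, simply because our reagent never gets there.

Take a receptor tagged with green fluorescent protein. Inside lysosomes, the cell's acidic digestive compartments, it can stay dark even after fixation and storage in neutral buffer. Open the membranes with detergent and it appears, possibly because the buffer can at last relieve the acidity.

Or take protein clumped on silica beads. An overnight enzyme digest at room temperature identifies fewer proteins than a brief hot one with a heat-stable enzyme, possibly because cool clumps stay closed. In both cases, long exposure is no guarantee of access.

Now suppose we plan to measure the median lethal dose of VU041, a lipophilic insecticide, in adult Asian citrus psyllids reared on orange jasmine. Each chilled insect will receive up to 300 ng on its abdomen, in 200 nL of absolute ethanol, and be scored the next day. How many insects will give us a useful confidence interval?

Before you count insects, ask where that droplet lands. It sits outside a protective coat, and only what crosses can act. The insecticide corresponds to our buffer or enzyme, and the waxy cuticle to the membrane or clump. So you would understate potency. In fact, in plain ethanol these doses give no measurable toxicity, and more replicates would only define a flat line.

You cannot cook a psyllid or dissolve its membranes and then score survival. Happily, a trace of nonionic surfactant makes this already dissolved compound over ten times as potent, probably by helping it spread and enter. Keep your solvent and your top dose, and put 0.01% Tween-80 in every dilution and control. Try 300, 100, 33, 11 and 3.7 ng, check that control deaths stay below 10%, and recentre the series. Then budget about ten insects per dose in each of three cohorts.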